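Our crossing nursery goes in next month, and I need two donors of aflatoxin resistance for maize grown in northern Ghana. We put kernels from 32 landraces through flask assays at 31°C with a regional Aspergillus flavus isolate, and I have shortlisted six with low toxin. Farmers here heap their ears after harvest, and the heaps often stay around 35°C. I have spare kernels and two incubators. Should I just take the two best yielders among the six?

First set one incubator to 31°C and the other to 35°C, and retest all six in both, alongside resistant and susceptible checks. At the temperature of those heaps, the fungus remains productive while kernel resistance can collapse, leaving a promising donor no cleaner than your susceptible check. Your existing readings cannot reveal which landraces, if any, will fail.

Use three flasks per entry per temperature, change nothing else, and repeat the run. Prefer the landraces with the least toxin at their worse temperature, and let yield decide only among those that stay low in both.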